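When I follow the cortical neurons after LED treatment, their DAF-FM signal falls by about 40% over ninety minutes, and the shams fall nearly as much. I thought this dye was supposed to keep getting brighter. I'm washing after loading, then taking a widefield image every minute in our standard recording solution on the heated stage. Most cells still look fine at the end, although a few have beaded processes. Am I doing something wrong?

Probably nothing drastic: this looks like photobleaching plus dye leakage. DAF-FM reacts irreversibly, but cells only brighten if the product forms faster than it is lost. To separate the causes, image one sham field every minute and a distant field only at the start and end.

1. If the rarely imaged field stays brighter, bleaching is responsible. Image every five to ten minutes, cut the excitation, use 2 × 2 binning and close the shutter between frames. This should also reduce the beading, which may be phototoxicity.

2. If both fade equally, dye is probably leaking or being pumped out, which is faster when warm. Shorten the recording or try 1 mM probenecid in both groups, checking that the neurons tolerate it.

3. If beading also appears in unimaged areas, check for evaporation, overheating and pH drift. Cover the dish, match osmolality to the culture medium, and use HEPES if there is no CO2 supply. Exclude damaged cells by the same rule in both groups.

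Subtract background, normalize each cell to its pretreatment baseline and compare with time-matched shams. Don't interpret the small difference yet, since it could reflect dye retention. Finish with an NO donor to confirm that the dye still responds. If fading persists, use separate coverslips for each time point, loading each at the same interval before imaging.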